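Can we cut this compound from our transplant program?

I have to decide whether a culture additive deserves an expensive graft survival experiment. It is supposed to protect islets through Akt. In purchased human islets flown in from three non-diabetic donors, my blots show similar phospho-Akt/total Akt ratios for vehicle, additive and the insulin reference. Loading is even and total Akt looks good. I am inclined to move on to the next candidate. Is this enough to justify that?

Wait, because your insulin control failed too. Even non-diabetic human islets often arrive resistant to insulin and IGF-1, partly through chronic mTOR/S6K1 feedback. Damp that feedback with MSDC-0160 (pilot 10, 20 and 50 µM), given together with 100 ng/mL IGF-1 for 90 minutes at 37°C. Results across labs are mixed, so verify that this raises Thr308 and Ser473 phosphorylation above both vehicle and IGF-1 alone. Then retest your additive with and without IGF-1, as sensitizers can seem inactive by themselves. Decide about the grafts only once a control responds.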